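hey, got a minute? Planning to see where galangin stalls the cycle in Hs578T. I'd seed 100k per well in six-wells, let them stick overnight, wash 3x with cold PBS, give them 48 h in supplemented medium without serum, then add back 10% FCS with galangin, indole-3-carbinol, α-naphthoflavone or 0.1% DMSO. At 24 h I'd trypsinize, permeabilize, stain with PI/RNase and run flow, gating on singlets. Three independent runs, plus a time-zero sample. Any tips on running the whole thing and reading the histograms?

Let's sketch the timeline: starvation collects cells in G0/G1, serum releases them, and we see who moves. Could 48 hours without serum kill them instead? It would take substantial loss to distort the comparison, and a robust tumour line in supplemented medium should mostly tolerate it. Every arm shares the same starvation, and time zero will show any trouble, provided we collect floaters and check sub-G1.

Synchrony may be incomplete, because Hs578T carries mutant HRAS and p53, and any insulin in the supplements is mildly mitogenic. We only need clear G1 enrichment followed by movement in DMSO, though. An unstarved well makes that easy to judge.

Then there's timing. By 24 hours we expect plenty of control cells in S and G2/M, with few back in G1. An additional 16 to 18 hour sample in the first run would confirm that.

So the plan is sound. We keep the cold washes brief, match DMSO throughout, stain equal cell numbers, and collect at least 10,000 singlets on a linear PI scale, gating by area against width. If galangin stays near the time-zero profile while DMSO advances, it blocks progression from G0/G1 into S. Accumulation between the peaks suggests slow S phase, and excess 4N suggests a G2/M delay. We read the other two compounds against the same controls. PI can't separate G0 from G1, and an early block would hide later ones, so we report the first stall after release.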